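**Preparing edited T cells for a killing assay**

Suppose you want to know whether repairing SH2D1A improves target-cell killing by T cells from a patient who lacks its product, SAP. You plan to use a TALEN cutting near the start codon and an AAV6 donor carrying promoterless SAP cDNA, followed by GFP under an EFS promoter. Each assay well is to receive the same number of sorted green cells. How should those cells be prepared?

1. Replace the donor. In these cells it turns about half green without restoring SAP, so poor killing would wrongly suggest that repair is useless.
2. Between 850 bp homology arms, place codon-optimised cDNA without its stop codon, P2A, GFP, the WPRE expression element and SV40 polyA. Include no internal promoter. P2A yields both proteins from one transcript, and this design restores normal SAP in nearly half the cells.
3. Stain a sample for SAP after about five days to confirm that the green and SAP-positive fractions agree.
4. Sort the green cells into the assay.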